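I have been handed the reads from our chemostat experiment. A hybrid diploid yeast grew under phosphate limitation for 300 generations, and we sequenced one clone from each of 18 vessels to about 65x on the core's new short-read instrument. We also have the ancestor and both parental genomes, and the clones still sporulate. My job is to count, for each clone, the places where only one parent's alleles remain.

My first impulse is to count every pair of adjacent homozygous SNPs. But I am screening tens of thousands of markers for rare events, so occasional diploid miscalls could swell the total. Neighbors share reads and can be wrong together, even with good depth, unique mapping and indel realignment.

I will keep markers that are heterozygous in the ancestor and callable in every clone, find same-parent runs, and check depth for deletions. Only runs with at least ten SNPs before merging will count. The rest stay unconfirmed, with no mechanism attached.

Ten rests on limited evidence, and our instrument is new, so I need my own calibration. I will sequence all four spores of a tetrad from several clones, because haploids are easier to genotype. Real loss of heterozygosity segregates 4:0, whereas 2:2 or an occasional 3:1 means the clone was still heterozygous. For each SNP count, I will divide contradicted tracts by tested tracts, then adopt the lowest cutoff at and above which none fail.

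I will miss some real short conversions, so I should show totals at several cutoffs.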